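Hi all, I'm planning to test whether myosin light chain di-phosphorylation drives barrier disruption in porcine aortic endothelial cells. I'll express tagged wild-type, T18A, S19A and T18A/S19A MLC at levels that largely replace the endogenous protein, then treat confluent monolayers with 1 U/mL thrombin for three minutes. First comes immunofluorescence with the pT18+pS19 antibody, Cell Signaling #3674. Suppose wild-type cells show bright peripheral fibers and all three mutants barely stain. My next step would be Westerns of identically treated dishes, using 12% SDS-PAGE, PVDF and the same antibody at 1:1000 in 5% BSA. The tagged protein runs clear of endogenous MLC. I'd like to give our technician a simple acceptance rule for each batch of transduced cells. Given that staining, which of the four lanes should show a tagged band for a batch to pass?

The tempting rule is a band in the wild-type lane only, since no mutant can carry both phosphates. That assumes the antibody discriminates as well on a membrane as it does in fixed cells. T18A can still be phosphorylated on S19, and S19A can still be phosphorylated on T18, usually less efficiently, so each may present part of the epitope. Only the double mutant offers neither phosphate.

With little antibody, antigen or exposure, even the true target disappears. With plenty, weak binding to a singly phosphorylated site becomes visible. The staining suggests that immunofluorescence falls in the selective range, but it does not place the Western there. Blotting unfolds the protein and concentrates it in one band, and these constructs are abundant enough to largely replace endogenous MLC. Neither the 1:1000 dilution nor BSA guarantees discrimination. Moreover, bright staining partly reflects concentration into fibers, so a mutant that fails to form them could look dim while still binding antibody. A band in either single-mutant lane is therefore a real possibility in a good batch, though not a prediction, and a wild-type-only rule risks discarding sound cells.

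Other concerns matter less. Endogenous MLC runs separately and cannot be mistaken for the tagged band. Harvesting too early or too late could miss the response, but the wild-type staining supports three minutes. A blank mutant lane, however, could simply mean failed transduction, so absence of signal cannot pass a batch by itself.

The rule for the technician is that wild type must show a clear tagged band and T18A/S19A must show none above background, while T18A and S19A are recorded but do not decide acceptance. Probe the same lysates for the tag and require comparable expression in all four lanes. Confidence is high in the wild-type and double-mutant criteria, whereas the staining leaves the single-mutant lanes undetermined.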